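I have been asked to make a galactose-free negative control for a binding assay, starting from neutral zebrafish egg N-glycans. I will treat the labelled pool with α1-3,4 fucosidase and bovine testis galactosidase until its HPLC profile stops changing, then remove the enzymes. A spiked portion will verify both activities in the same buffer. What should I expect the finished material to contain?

The obvious worry is inactive enzyme, but the spiked portion will reveal that.

What bothers me more is that the same reagent both removes the target and tells me when it has gone. Any form it fails to recognise will remain and be invisible. I remember that TEX14 staining misses many young bridges between germ cells in fetal mouse ovaries, because they have not yet acquired that protein. The bridges are there, although the stain says otherwise.

My stable profile would likewise show only that susceptible galactose is exhausted. If other galactose remains and my protein binds it, I could wrongly call that binding galactose-independent.

Zebrafish egg antennae can end with an additional β1-4 galactose attached to the Lewis x galactose. This ending resists the bovine enzyme and keeps fucosidase from acting, so I expect any such antennae to come through intact, though I cannot predict how many. Neither an unchanging trace nor a digested ordinary spike will certify the product. I will run LC-MS on the final peaks, flag hexoses beyond the three core mannoses, and use MS/MS to distinguish retained antennae from extra mannose. Only peaks whose composition or structure excludes terminal galactose will go into the control.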